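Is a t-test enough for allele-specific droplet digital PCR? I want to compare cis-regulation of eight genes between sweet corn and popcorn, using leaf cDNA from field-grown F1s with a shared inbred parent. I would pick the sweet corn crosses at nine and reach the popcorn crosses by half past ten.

That schedule confounds the comparison on any instrument. Allelic ratios at hundreds of maize leaf genes vary with picking order, and your eight could belong to that minority.

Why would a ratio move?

It cancels only what affects both alleles proportionally. Morning regulatory changes, local conditions or leaf stage might be responsible, but the cause is unknown.

So plant the types in neighbouring pairs within randomised blocks, pick in field order, and fit log2 ratios on type, block and a cubic in recorded order. Use that design and model in place of your t-test.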